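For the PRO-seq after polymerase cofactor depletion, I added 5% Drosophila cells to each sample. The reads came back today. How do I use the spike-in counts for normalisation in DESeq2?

Calculate size factors from the fly counts alone and assign them to your experimental dataset, so DESeq2 doesn't normalise away a global change in transcription.

Align to a combined host and Drosophila genome, keep uniquely mapping reads, remove rRNA reads, and deduplicate only if you have UMIs. Make separate host and fly count matrices with identical sample order. For the host, count strand-specifically over gene bodies, starting about 500 bp past the TSS, and analyse pause regions separately with the same factors.

With dds built from the host counts, run:

`sizeFactors(dds) <- estimateSizeFactorsForMatrix(fly_counts)`

`dds <- DESeq(dds)`

DESeq2 keeps the factors you supply. Give it raw counts, with no further depth correction, since the fly counts already include sequencing depth. If fly gene counts are sparse, use each sample's total fly reads divided by the geometric mean of those totals. For browser tracks, multiply coverage by the reciprocal of the size factor.

Before trusting the result, plot the percentage of fly reads per sample. Replicates should agree, and a global fall in transcription should raise it in depleted samples. If replicates scatter as much as conditions differ, suspect cell counting or pipetting. After a short depletion, you can cross-check against the far ends of very long genes that affected polymerases haven't yet reached, provided the cofactor doesn't alter elongation throughout the gene.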